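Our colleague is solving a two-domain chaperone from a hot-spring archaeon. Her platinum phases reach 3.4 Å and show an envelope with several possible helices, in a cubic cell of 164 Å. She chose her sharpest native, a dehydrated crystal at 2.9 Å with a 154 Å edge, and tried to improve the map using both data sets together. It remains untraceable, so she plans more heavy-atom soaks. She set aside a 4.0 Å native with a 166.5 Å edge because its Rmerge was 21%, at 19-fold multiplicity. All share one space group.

Before making more derivatives, she should repeat the calculation as cross-crystal averaging with the native she set aside. Averaging assumes that the masked density matches between crystals and that the starting operator is nearly right. Her dehydrated crystal is 6% shorter along each edge and about 17% smaller in volume. Such shrinkage can twist lobes and swing helices, which no refinement of one rigid operator will repair.

The 166.5 Å crystal is the closer partner, at 1.5%, yet may differ enough to add phase information. Its Rmerge is inflated by multiplicity. Using Rpim ≈ Rmerge/√(multiplicity − 1) gives about 5%, so it is worth using if its outer-shell I/σ is sound.

She should density-modify the platinum map, fit tentative helices and construct a mask around them. With indexing made consistent, she can run DMMULTI using just the partner's amplitudes and sigmas. The starting operator should keep the molecule's orientation and position relative to the symmetry axes, and should be allowed to refine. Success means more continuous density and new secondary structure, sufficient to identify domains and roughly dock homologues. Side chains are unlikely, and one domain may remain weak.

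The 2.9 Å data come next. She should extract each domain's averaged density and search with the pieces separately by molecular replacement. Density can find a domain that crude coordinates miss, while a persistently poor search suggests an internal hinge. A top solution with a Z-score around 6 deserves consideration if it adjoins the securely placed domain. She should phase from the combined solutions, build fully only when both domains can be read, and verify with Rfree.

Domain motion is an unproven explanation here, and experience with this order is slight. Comparing the two averaged maps will test it cheaply. A very different cell remains useful when the protein is rigid or each domain has a reliable mask and operator.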